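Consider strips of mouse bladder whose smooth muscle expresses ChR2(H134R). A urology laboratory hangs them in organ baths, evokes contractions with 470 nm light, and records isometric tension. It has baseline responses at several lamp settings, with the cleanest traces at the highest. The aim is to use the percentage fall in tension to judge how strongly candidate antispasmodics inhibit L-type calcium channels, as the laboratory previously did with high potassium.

Start from the sources of calcium. A little open ChR2 depolarizes the membrane and recruits L-type channels. A lot of open ChR2 can apparently carry enough calcium to activate contraction unaided. Since force saturates, removing the first source may merely increase the light needed to reach the same maximum.

Write tension at intensity I as T = Tmax/[1 + (E/I)^s], with half-maximal intensity E and slope s. Let E equal C in control strips and a larger value, N, under complete block. The greatest inhibition a pure L-type blocker can produce is

B(I) = 1 − T(blocked)/T(control).

If, for illustration, both curves share Tmax and s, substitution gives

B(I) = (N^s − C^s)/(N^s + I^s).

Thus B approaches zero as I grows. The cleanest traces may be those least able to report block. Finding where B is near one requires both curves, which dictates the procedure.

1. Calibrate irradiance at the strip, filtering as necessary for stable output at 0.01 mW/mm².
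2. Collect sustained tension from there to 7 mW/mm², especially below 0.2. Start with seven-minute continuous exposures and check that tension settles.
3. Collect it again with 1 µM nifedipine, verifying near-total loss of KCl contraction.
4. Fit each curve with its own parameters and evaluate B.
5. Operate below the highest intensity giving B ≥ 0.95, sacrificing force. If none qualifies, retain the potassium assay.
6. Demonstrate steady intracellular pH before exceeding 0.1 mW/mm², because proton flow through ChR2 can alkalinize cells.
7. Assay light-stable candidates on unused strips, dimming further if a nifedipine control leaves substantial force.

The calcium bypass is inferred from drug responses in arteries, so its size in bladder must come from these curves. Finally, B describes only what a blocker can do. Drugs acting elsewhere can also reduce force, so hits require independent evidence, preferably calcium currents.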